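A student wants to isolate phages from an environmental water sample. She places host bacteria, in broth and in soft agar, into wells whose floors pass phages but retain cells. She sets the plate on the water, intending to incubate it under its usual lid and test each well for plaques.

**What should she change before incubating?**

She should press adhesive PCR film over all the wells, closing each rim completely.

**Why is the lid inadequate when there is water underneath?**

The water does not dependably replenish what the wells lose. As their contents shrink, she risks weaker titres from broth and no recovery from agar.

**Does closing the wells keep phages out or stop them multiplying?**

No. They diffuse in without evaporation, and enrichment works even with aerobic hosts. If her host grows poorly when enclosed, she should test it over water containing a known phage.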